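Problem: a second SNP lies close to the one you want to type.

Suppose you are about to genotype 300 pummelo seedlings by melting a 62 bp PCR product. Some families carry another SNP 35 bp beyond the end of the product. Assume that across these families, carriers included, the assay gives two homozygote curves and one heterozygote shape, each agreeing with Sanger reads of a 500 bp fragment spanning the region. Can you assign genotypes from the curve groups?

Yes. Keep the assay and score it in the usual way.

A neighbouring variant is a concern when it lies under a primer. A plant that is heterozygous both there and at the target can give a distorted curve that is hard to call, even if the variant is at the primer's 5' end. This is known in pummelo. Weaker amplification of the mismatched allele is the likely reason, although an extra copy of the locus has not been excluded.

Your second SNP is 35 bp beyond the product. The primers form the product's two ends, so neither covers it. Its carriers also give ordinary curves that agree with sequencing, and there is only one heterozygote shape. A redesign would have nothing to fix.

1. Dilute the seedling DNA to a similar concentration, and use the same primers, dye and cycling conditions as in the validation.
2. Put a known heterozygote, both homozygotes and a no-template control on every plate.
3. Amplify and melt the products. Check that the blank is clean, and set aside weak or failed reactions for repeating.
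4. Normalise the fluorescence using stable regions before and after the melting transition.
5. Inspect the normalised and derivative curves, and give each seedling the genotype of the control it matches.
6. Rerun any odd sample from the same DNA beside the three genotype controls. If its repeats are normal, accept their call. A single bad well is no reason to change primers.
7. Keep looking at curve shapes as the plates accumulate. A second heterozygote shape that persisted on repeat would be grounds for replacing the marker, but nothing here suggests one.

Go ahead with all 300 seedlings, and score carriers of the neighbouring SNP just like the rest.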